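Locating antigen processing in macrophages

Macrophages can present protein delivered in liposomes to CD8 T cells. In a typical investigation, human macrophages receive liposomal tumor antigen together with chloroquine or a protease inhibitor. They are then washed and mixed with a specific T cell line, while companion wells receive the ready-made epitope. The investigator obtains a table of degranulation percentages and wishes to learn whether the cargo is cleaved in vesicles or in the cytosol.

Measure the restricting MHC-I allele on the cell surface after every drug before interpreting that table. Match the assay's concentration, timing and activation state, subtract staining background, and express each donor's treated value as a fraction of vehicle.

The companion wells cannot substitute for this. In dendritic cells, three hours of 25 µM chloroquine can diminish HLA-A2 yet leave responses to added epitope intact. The evidence is sparse and may not extend to macrophages, which staining will reveal. Diluting the epitope to match the liposomal response should also make the control more sensitive. When MHC-I is reduced or unmeasured, describe presentation as drug-sensitive and leave the mechanism open.

Build the route assignment from compounds that leave MHC-I and viability intact. Suppression by both 0.25 µM epoxomicin and 10 µM MG132 favors the cytosol and warrants a cytosolic export assay. Perform the whole comparison twice, once with liposomes alone and once with 100 ng/ml LPS added simultaneously. Cargo that bypasses the proteasome at rest may require it during TLR4 stimulation.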